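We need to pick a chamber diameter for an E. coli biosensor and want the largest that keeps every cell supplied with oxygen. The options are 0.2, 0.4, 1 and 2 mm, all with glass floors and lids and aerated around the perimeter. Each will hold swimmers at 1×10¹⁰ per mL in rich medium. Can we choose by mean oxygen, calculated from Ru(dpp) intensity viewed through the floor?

Averages would flatter your larger chambers. Oxygen penetrates about 300 µm here, and greater radii develop anoxic centres whose weak fluorescence masquerades as oxygen. That weakness could come from scattering by cells on the floor or from extra cells along the optical path. Delineate nonswimming centres frame by frame in bright-field, designate them inferred anoxic, and quantify only their surroundings. Believe central values only after sealed anoxic dye reads zero with and without similarly packed, settled cells. Choose 0.4 mm if swimming persists throughout, and otherwise drop to 0.2 mm.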